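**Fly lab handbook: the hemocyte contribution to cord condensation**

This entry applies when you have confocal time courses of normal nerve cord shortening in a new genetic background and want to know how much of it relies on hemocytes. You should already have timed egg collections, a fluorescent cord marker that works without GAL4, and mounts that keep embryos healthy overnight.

1. **Eliminate hemocytes.** Use a serpent allele that blocks their formation, or validate early hemocyte-driven hid, keeping marked siblings as controls. Do not substitute RacN17. Cells confined to the head keep depositing collagen IV, and the accompanying gut and cord damage makes the requirement look too large.

2. **Stain whole embryos at stages 13–14 and afterward.** An empty cord could conceal a crowded head. Where possible, confirm low cord collagen and no anterior excess. Survivors probably shrink the estimate, so boost expression or declare incomplete depletion.

3. **Log herniation, kinks and breaks throughout imaging.** Give frequencies and handle those embryos separately, because injury changes length too.

4. **Record length and tail position every few minutes from stage 15.** Match ages, because about three hours of fast shortening precede nine slower hours.

5. **Calculate 1 − S(depleted)/S(control).** Use S = (starting length − final length)/starting length to allow for size differences.

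6. **Attribute the result to hemocytes generally.** Their loss also stops their corpse clearance, so collagen's share remains unresolved.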